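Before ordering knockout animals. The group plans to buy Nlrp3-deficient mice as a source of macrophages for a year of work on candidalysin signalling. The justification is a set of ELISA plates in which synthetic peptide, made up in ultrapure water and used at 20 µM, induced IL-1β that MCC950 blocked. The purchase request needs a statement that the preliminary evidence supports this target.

Approving now could mistake a particle response for the peptide's own mechanism.

1. Dissolve new powder in neat DMSO at 1 mM, because water leaves microparticles that conceal potency and can activate NLRP3.
2. Retitrate, emphasising 1 µM and below with matched 1% DMSO, since the old dose may now be excessive.
3. Check both preparations at 200× and repeat MCC950 treatment. Reconsider the order if only particulate material shows dependence.

Published experience is mixed and may not transfer to mouse macrophages, so run this comparison in wild-type cells first.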